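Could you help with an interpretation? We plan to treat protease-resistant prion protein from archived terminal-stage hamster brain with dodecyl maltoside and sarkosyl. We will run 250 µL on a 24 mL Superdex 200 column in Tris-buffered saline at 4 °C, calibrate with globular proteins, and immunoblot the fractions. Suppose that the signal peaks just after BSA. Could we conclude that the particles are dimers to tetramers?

Your sample is kept soluble by something that the running buffer lacks. Whenever a column separates sticky particles from their solubilizer, they may cling to the packing and emerge late. Calibration then translates that delay into a small size.

Here, large prion particles would outrun the detergent micelles, which are about 70 kDa. They probably adsorb to the matrix until the micelles catch up and release them. Your peak would then mark the position of the detergent, and you could call a megadalton particle a trimer.

Detergent-treated prions can elute near BSA while being far larger, although labs' results are mixed, so test your own preparation. Late-disease protease-resistant particles are mostly multimers of hundreds of kilodaltons to megadaltons, depending on the lab, whereas small oligomers can predominate in early infection or after in vitro amplification. Light scattering alone won't decide it, because micelles can dominate that signal.

Repeat the run with both detergents in the buffer. A shift to about 9–13 mL would suggest adsorption. Then sediment the load and the peak fraction on sucrose velocity gradients beside monomer and size standards, matching sample density to the top of the gradient. True small oligomers stay near the top. If the methods disagree, report the sedimentation bound. Until then, write "size undetermined, probably large multimers".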